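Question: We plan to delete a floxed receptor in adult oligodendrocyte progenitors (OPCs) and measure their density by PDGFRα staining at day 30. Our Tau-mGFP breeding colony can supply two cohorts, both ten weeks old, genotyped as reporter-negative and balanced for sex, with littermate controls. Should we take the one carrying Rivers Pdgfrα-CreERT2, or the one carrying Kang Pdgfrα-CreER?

Best answer: Whenever a driver meets a new reporter, I ask whether that combination is specific, because each reporter reveals recombination in its own set of cells. Kang is clean with Rosa26-YFP, yet with Tau-mGFP it can give such widespread GFP, even after one tamoxifen dose, that cells cannot be picked out. That is why people trace with Rivers and confirm using Kang with EdU.

For that to happen, however, both alleles must be in the same mouse. Yours did not inherit the reporter, so there is no GFP to obscure anything.

Choose on efficiency, as usual. Kang recombines about 90% of OPCs, whereas Rivers reaches roughly half, leaving enough normal cells to dilute a change in density. Take the Kang cohort, induce normally and count PDGFRα-positive cells against the littermates.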